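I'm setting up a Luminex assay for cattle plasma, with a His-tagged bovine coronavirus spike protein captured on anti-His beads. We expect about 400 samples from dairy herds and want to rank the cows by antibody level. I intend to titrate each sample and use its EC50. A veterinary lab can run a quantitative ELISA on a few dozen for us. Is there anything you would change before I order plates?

I would check the readout before committing all 400. With plasma from SARS-CoV-2-infected adults on tag-captured spike, EC50 agrees weakly or not at all with an independent assay, probably because it discards large differences in plateau height. Signal-based readouts agree well there. You have a different host and virus, so that is a reason to test yours.

Choose about 20 samples spanning weak to strong and send aliquots for ELISA. Titrate them in duplicate through eight fourfold dilutions from 1/25, with antigen-free beads in every well and a positive pool titrated on each plate. Overlay the curves without rescaling to see whether they differ in height or mainly shift sideways.

Calculate EC50, log(spike-bead signal / empty-bead signal) at 1/100, and background-subtracted area over a common log-dilution range. Compare each with ELISA by Spearman correlation, excluding poor fits and points where excess antibody suppresses the signal.

EC50 can stay if clean fits agree well. Use the best-agreeing readout for the herds, favouring the single dilution in a close contest because it saves plates.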